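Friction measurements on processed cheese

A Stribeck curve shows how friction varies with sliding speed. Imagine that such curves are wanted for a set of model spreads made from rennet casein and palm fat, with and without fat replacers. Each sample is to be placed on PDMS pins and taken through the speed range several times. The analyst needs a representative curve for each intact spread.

The measurement itself changes the result. After one sweep, these spreads give a lower, narrower boundary peak, though less so when corn dextrin is the only fat replacer. Averaging successive sweeps, or discarding the first, consequently misrepresents some recipes more than others. Record three sweeps on each fresh 1 g aliquot, and average across aliquots by sweep number. To exclude running-in, clean the surfaces and reload the same pins, conditioning them and retesting if the high peak does not return. Take the mean first sweep as the intact spread's curve, and report the later two separately.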